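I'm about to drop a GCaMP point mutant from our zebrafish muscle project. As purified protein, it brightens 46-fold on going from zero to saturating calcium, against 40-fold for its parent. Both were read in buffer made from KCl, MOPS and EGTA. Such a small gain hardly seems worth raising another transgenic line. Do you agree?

Remeasure with magnesium before dropping it. Cytosolic Mg²⁺, which your buffer lacks, can raise calcium-free fluorescence severalfold without changing the saturated signal. One substitution can greatly alter this, so your small gap could widen, vanish or reverse in muscle.

Read equal concentrations of both proteins at zero and saturating calcium, with and without 1 mM free Mg²⁺, accounting for EGTA binding. Choose using Fsaturated/Fcalcium-free with magnesium present. The effect is documented for only a few GCaMPs, so confirm any advantage in injected embryos before raising a line.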